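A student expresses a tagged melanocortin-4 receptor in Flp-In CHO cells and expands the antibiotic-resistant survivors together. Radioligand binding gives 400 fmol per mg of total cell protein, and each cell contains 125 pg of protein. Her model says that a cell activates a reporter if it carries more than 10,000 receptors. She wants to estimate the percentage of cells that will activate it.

**1. What could a quick answer of "nearly all" get wrong?**

It could overstate the number of responders and understate their receptor load. The mean, M = 0.602 × 400 × 125 ≈ 30,000, says nothing about spread. Neither targeted integration nor drug resistance ensures uniformity, and for certain receptors a pool contains everything from undetectable to very bright cells.

**2. What should she calculate before she has single-cell data?**

She should keep M constant while trying negative fractions f of 0, 0.25 and 0.5, with coefficients of variation c from 0.35 to 1.5 among expressers. Expressers are drawn from a lognormal with σ² = ln(1 + c²) and μ = ln[M/(1 − f)] − σ²/2. These are trial values, as no typical spread is established. The narrow case puts almost every cell above threshold, whereas f = 0.5 allows at most half.

**3. How can she decide between those answers?**

She must stain the compartment her radioligand reaches and run flow cytometry against parental cells. She then scales the background-corrected intensities to average 30,000 and counts the cells above 10,000.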